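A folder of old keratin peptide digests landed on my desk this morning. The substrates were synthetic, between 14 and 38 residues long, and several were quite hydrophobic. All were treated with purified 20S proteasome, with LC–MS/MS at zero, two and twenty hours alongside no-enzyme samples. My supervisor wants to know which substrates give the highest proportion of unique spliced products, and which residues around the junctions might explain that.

What would a sorted column of percentages really tell me? It might mostly pick out the shortest peptides. Their products more often keep an original end, and such products run near one-half spliced, versus a little over a tenth for internal ones. A pooled motif would partly reflect where we happened to start and stop each synthesis.

So I need a label recording whether each product, through either partner, includes the substrate's first or last residue, plus a flag for unclear mappings. I will tabulate terminal and internal spliced fractions separately, and base the ranking and motifs on internal products. That could cost over two thirds of my spliced hits. Since the end explanation is only inferred, I will check that the terminal proportion declines with length while both fractions stay fairly level.

The hydrophobic peptides also worry me. Deletion impurities, once cut, can pass for splices and be absent from no-enzyme samples. Before counting, I will remove control hits, search time zero for faulty precursors and discard products with their junctions. I will use the two-hour data to limit product re-entry, and retest our main candidates with independently synthesized substrate.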